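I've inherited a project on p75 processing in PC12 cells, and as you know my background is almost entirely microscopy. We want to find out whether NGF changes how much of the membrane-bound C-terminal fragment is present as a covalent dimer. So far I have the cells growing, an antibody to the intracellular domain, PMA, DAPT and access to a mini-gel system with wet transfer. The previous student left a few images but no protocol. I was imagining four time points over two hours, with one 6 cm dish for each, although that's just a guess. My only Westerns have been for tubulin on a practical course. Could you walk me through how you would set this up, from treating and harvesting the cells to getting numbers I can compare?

I'd first make sure you can see the fragment. Use collagen-coated 6 cm dishes at 70 to 80% confluence, comparing vehicle, DAPT (10 µM, one hour ahead), and DAPT followed by PMA (100 nM, one hour). PMA drives shedding, while DAPT stops the fragment being cleaved further. Then try 50 ng/mL NGF for 0, 15, 60 and 120 minutes in low serum, without PMA. Stagger additions so that all dishes finish together with equal DAPT exposure.

Rinse on ice with PBS containing fresh 20 mM N-ethylmaleimide, which prevents artificial disulfides. Scrape into 150 µL RIPA with N-ethylmaleimide and protease inhibitors, leave 20 minutes, spin cold at 16,000 g for 10, and measure supernatant protein by BCA.

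Heat 30 µg aliquots identically (70°C, 10 minutes) in sample buffer with 1% β-mercaptoethanol or, for full reduction, 100 mM DTT. Without reductant, this fragment can smear and lose monomer signal, probably through aggregation. Using 1% should clear the smear while sparing the transmembrane disulfide, but check your pilot lysate at 0, 1 and 5%, with empty lanes between. Go lower if the dimer fades, or slightly higher if smearing persists.

Run the two sets on separate 4 to 20% gels and transfer cold to methanol-wetted 0.2 µm PVDF (100 V, one hour). Block in 5% milk, then use primary overnight (try 1:1,000), HRP secondary for an hour, and ECL, washing in TBST after each antibody.

Expect monomer around 25 to 30 kDa and a DTT-sensitive dimer around 50 to 60. As in microscopy, avoid saturation and subtract background. Compare dimer/(dimer + monomer) on the 1% blot as a relative measure across three independent experiments, using the fully reduced blot for total fragment. If bands are faint, extend DAPT overnight.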